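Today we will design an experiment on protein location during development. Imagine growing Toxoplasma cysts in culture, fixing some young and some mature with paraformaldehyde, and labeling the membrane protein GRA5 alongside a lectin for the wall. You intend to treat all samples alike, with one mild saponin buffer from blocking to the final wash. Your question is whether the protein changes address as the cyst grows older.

Saponin from blocking to the final wash is what should catch your ear. You might think that a shared buffer guarantees a fair comparison, but young and mature cysts respond differently to it. Even at 0.01%, it leaves nearly all GRA5 rims intact at two or three days, while by ten days you should expect more than half to vanish. Add the bright spots inside those older cysts, and you have a convincing picture of migration. Triton is worse, removing virtually every mature rim.

Now give the same mature cysts just ten minutes of 0.01% saponin, with no detergent afterward. The rims stay. That tells you their disappearance is produced at the bench.

The short treatment has costs. Dolichos lectin will not stain the wall during the first three days, and a dark interior cannot establish that the matrix is empty. So carry a second coverslip with detergent throughout, using 0.2% Triton on day one and saponin thereafter. Consult that one for wall and interior, and compare rims across ages on the ten-minute coverslips.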